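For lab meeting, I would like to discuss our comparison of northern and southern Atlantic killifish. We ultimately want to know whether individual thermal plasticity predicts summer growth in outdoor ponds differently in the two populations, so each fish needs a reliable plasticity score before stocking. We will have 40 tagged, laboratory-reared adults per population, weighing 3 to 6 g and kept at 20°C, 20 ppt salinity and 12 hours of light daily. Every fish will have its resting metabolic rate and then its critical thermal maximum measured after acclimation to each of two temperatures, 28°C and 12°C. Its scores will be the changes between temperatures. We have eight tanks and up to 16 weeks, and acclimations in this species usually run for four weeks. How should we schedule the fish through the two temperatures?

My first thought is a counterbalanced crossover, with half of each population going warm then cold and half the reverse. That separates temperature from time for group means, but here each fish's own score has to predict its growth.

So what does a fish bring to its second measurement? It has experienced the first acclimation and a near-lethal heat test. Heat hardening generally fades within days, so four weeks should cover that, and measuring metabolism first protects it from the immediate stress. Acclimation is slower in the cold, though, so a fish moved from 28°C to 12°C might be less fully adjusted than one arriving from 20°C. With two orders, any such difference would enter the scores as apparent individual variation.

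Then the fish go into the ponds. Half would have most recently been at 28°C and half at 12°C, possibly differing in reserves, reproductive state and compensatory growth. Order could therefore shift both score and growth, creating a correlation. I could adjust for it statistically, but with 40 fish per population, and order effects that might differ between populations, I would rather avoid it.

A single order has a cost too, since it confounds mean plasticity with time and test experience. However, a shift shared within a population changes neither its ranking nor its slope against growth, and slopes are our goal. Cold first seems better, because warm acclimation should erase the previous state faster, and less growth occurs before the first test.

I would therefore give every fish the same schedule: four weeks at 12°C, testing, two weeks of recovery at 20°C, four weeks at 28°C, testing, and two weeks at 20°C before stocking. Allowing a week per testing round, that is 4 + 1 + 2 + 4 + 1 + 2 = 14 weeks, leaving two for gradual temperature changes. I would use four interspersed tanks of ten per population, staggering starts so acclimation times match.

I am fairly confident this gives the most comparable individual scores, though population mean plasticities should be reported as specific to this order.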